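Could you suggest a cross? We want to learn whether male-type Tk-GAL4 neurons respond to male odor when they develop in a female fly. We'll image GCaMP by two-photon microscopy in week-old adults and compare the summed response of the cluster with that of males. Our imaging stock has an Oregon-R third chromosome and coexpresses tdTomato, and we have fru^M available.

Brain movement is the usual concern in such recordings, but your tdTomato channel lets you correct for it.

I'd give more thought to using an engineered genotype as a stand-in for a natural one. It's tempting to call two animals equivalent when each has at least one productive copy of the deciding gene. That tally leaves out the homologous chromosome, and any effect it has gets credited to whatever you meant to compare.

Crossing your stocks directly puts fru^M opposite wild-type Oregon-R fru, and such females specify the Tk-GAL4 cluster incompletely. A smaller summed signal could then pass for weaker sensory input in females when you are just adding up fewer cells.

Use fru^M/fru^4-40 females. They also have only one FruM-producing copy, yet they match males in cell number and gross shape, a difference that remains unexplained. First build the fru^4-40 deficiency into the imaging stock over a balancer, then cross to fru^M and take the non-balancer daughters. Image +/fru^4-40 and +/+ males alongside them. If expression needs restricting, choose Otd-nls:FLPo, since fru^FLP is itself a hypomorphic allele. Confirm about five or six cells per hemibrain before comparing responses.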